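Dear student,

What else ends up in a fraction named after one thing? When bacteria are sequenced amid mammalian DNA, reads that fail to match the host get called bacterial. They include host repeats, so bacterial coverage is overstated.

Likewise, protein pelleted from culture fluid gets called virus-like particles. Yet a mutant making no recognisable particles can give a strong band, probably from aggregates on membrane fragments. Both totals admit impostors.

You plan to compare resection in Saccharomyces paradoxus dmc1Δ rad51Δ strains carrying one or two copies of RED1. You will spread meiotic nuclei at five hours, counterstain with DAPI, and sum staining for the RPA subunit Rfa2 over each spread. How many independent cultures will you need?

Your sum also accepts everything that passes a broad test, and replication cannot average away an extra contributor. The spread is your pellet, and RPA outside resected DNA is your debris or host repeats. In S. cerevisiae, RPA forms large DAPI-poor clumps, more often as Red1 falls. I suspect your species does too, which would overstate resection in the one-copy strain.

Those clumps occur even in rad50S cells, which make breaks without resecting them, so total Rfa2 cannot be trusted to measure resection. Run a pilot including rad50S versions of both strains. Score clumps in at least 100 nuclei each, measuring chromosomal foci and tracks separately. Choose your replicate number from the corrected signal's variation between cultures, and reserve cells from each for a hotspot Southern blot.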